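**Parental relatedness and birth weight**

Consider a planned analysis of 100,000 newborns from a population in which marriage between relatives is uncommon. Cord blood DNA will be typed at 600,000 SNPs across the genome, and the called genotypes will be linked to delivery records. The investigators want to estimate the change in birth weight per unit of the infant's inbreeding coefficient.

Regress weight on F_ROH, calculated as the total kilobases in autosomal runs of homozygosity over 1.5 Mb, divided by 3,000,000. The convenient alternative, F_UNI, also counts weakly informative homozygosity outside runs. Its slope is consequently smaller, approximately β_ROH × var(F_ROH)/var(F_UNI), and the shortfall is greatest in outbred populations.

Because laboratories' findings differ, verify this relationship with two separate regressions and a joint one, in which F_UNI should explain little more. Keep the covariates constant throughout. Adopt F_ROH for the principal estimate unless these fits clearly go against the pattern.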